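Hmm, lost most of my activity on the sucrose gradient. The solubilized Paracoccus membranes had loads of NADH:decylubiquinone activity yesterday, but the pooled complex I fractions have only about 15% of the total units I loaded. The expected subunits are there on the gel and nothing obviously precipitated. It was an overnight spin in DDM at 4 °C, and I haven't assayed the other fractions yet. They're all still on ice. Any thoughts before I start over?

Don't start over yet. My best bet is that the gradient stripped away lipids needed for quinone reduction, which is often reversible.

1. Test for lipid loss by incubating a pool aliquot with about 1 mg/mL asolectin for 20 to 30 minutes on ice, then reassaying with lipid present. Keep DDM carryover low and matched between samples, since excess inhibits the assay.

2. Check whether the activity is elsewhere. Assay every fraction and the resuspended bottom of the tube with NADH and 2 mM hexaammineruthenium or 1 mM ferricyanide, which report the flavin site regardless of lipid. Paracoccus complex I can run in a supercomplex, so you may have pooled only part of it.

3. Check whether the starting figure was inflated by other dehydrogenases. Compare any remaining load with the pool, with and without piericidin or rotenone, and count only sensitive units. If the stored load has also faded, time in detergent is the likely problem.

Good flavin activity recovery with lipid rescue means you can carry on, while activity in other fractions means you should repool. If lipid doesn't help and nothing turns up elsewhere, repeat with less DDM in the gradient (about 0.02%) and added phospholipid, or switch to same-day ion exchange and gel filtration. Do the assays today, and keep everything until the units add up.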